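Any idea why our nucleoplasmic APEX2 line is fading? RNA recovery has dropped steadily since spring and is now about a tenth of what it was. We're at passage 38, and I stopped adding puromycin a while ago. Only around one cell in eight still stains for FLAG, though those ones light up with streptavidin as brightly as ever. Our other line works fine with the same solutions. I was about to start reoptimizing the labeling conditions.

Your line has most likely silenced the transgene or been overgrown by nonexpressing cells since selection stopped. Leave the labeling conditions alone. The positive cells still label brightly, your solutions work, and one cell in eight expressing accounts for nearly all of the tenfold drop.

- The best fix is to thaw an early vial, ideally from before spring. Let it recover for a day or two, then restore puromycin at your original dose, commonly 1 to 2 µg/mL.
- If you have no early stock, reselect the current culture for one to two weeks alongside parental cells as a kill control. Expect most cells to die, so start with a large flask and keep a backup.
- If the survivors remain largely FLAG negative, resistance has become uncoupled from APEX2 expression. Isolate and screen single clones, sort if there is a fluorescent tag, or remake the line.

Before your next pulldown, check that roughly 90% of cells show nuclear FLAG and streptavidin staining. Then freeze about ten vials, maintain selection, and return to a fresh vial every 10 to 15 passages.

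Treat the recent low-yield samples cautiously, because bead background will make up more of their signal, and repeat any that support an important conclusion.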